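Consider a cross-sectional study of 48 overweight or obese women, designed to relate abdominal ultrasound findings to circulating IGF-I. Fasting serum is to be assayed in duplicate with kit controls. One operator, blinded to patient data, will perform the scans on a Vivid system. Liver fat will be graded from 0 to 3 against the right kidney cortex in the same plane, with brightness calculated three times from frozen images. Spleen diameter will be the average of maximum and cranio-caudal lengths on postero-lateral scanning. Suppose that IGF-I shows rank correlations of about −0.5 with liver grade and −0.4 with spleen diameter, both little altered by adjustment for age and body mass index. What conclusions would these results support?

Ultrasound readings depend on probe placement and judgement, so some women may be assigned a neighbouring liver grade or a slightly inaccurate spleen size. To create these correlations, however, the errors would have to track IGF-I, and the operator is blinded. Using one operator removes differences between observers, the kidney provides a reference at the same gain, and repeated brightness readings reduce noise. The remaining random error would tend to weaken correlations, so it does not explain the ones observed.

The results therefore support moderate inverse associations: among these women, a fattier liver and a larger spleen each accompany lower circulating IGF-I. With 48 participants, correlations of −0.5 and −0.4 correspond to p values of roughly 0.0003 and 0.005, although the sample is too small to say that one association is stronger than the other. Their persistence after adjustment indicates that age and body mass index do not account for them. As the measurements are cross-sectional, they establish association and leave the direction of cause open.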